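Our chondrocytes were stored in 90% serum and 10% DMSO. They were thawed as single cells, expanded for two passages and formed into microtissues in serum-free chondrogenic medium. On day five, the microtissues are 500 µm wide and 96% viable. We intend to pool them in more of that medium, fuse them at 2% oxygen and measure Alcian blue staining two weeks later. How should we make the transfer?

Most people would transfer them directly, and here that is right. Joints form from surfaces, so seam staining depends on surface survival. A 10 µm shell holds only 1 − (240/250)³, or 12%, of these cells, so totals can hide its loss. That matters when intact microtissues are thawed straight into serum-free medium, where suddenly losing protein may kill their exteriors. Yours formed two passages after thawing and already occupy the destination medium. There is therefore no DMSO to remove and no protein drop to soften. Pool, fuse and stain as planned.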